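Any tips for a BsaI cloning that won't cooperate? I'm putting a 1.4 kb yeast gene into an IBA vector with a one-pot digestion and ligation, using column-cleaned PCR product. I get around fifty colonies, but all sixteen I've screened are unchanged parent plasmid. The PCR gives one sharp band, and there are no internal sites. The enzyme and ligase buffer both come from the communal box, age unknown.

My best bet is tired BsaI leaving the vector uncut. Replace both it and the ligase buffer, whose ATP degrades. First check your vector's enzyme, though, because IBA StarGate acceptors use Esp3I.

- Test cutting by incubating vector with and without enzyme, then running a gel.
- If it cuts, check that your primer sites have about six spare outer bases, cut towards the insert and leave overhangs matching the vector.
- Repeat with 75 ng vector and a twofold molar excess of insert, for 30 cycles of five minutes each at 37 and 16 °C. Heat-inactivate, then digest with fresh enzyme for 30 minutes to remove surviving parent.

Include a no-insert control, which should be nearly blank. If parent persists, digest separately, gel-purify the backbone and ligate conventionally.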